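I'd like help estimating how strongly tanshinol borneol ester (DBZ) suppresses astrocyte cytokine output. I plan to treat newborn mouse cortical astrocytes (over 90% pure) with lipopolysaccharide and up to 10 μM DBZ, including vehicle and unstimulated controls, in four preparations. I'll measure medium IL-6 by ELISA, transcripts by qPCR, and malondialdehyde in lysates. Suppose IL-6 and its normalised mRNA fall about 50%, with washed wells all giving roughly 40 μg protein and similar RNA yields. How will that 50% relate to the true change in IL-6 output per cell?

The 50% should be a fair estimate of the fall in average IL-6 output per cell, within the scatter of your four preparations.

The natural question is whether DBZ simply leaves fewer working cells. To halve IL-6 that way, it would have to remove or disable roughly half of them. Dead astrocytes detach or leak their contents, so washed wells would then yield clearly less protein and RNA. Yours give about 40 μg of protein throughout, with similar RNA yields. The normalised IL-6 mRNA also halves, and that measure is already corrected for the amount of cellular material. Cell loss therefore cannot account for an effect of this size.

Calculate the DBZ-to-vehicle ratio for lipopolysaccharide-treated wells within each preparation, and report the mean and confidence interval with n = 4. Subtract the unstimulated baseline first if you want inhibition of the induced response specifically. You can describe DBZ as roughly halving IL-6 output per cell at that concentration, with the matching transcript fall pointing to reduced expression.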